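A green fluorescent tag can be enough to kill cells whose protein quality control is impaired, probably because making extra protein stresses them. When users divide a test protein's survival figure by the tag's, those deaths cancel out and the cells seem deceptively tolerant.

In tumour clusters, nonfluorescent cells beside those expressing added focal adhesion kinase can be the main ones to break away, possibly through a neighbour effect. Taken as controls, they make the gene appear to restrain detachment although it increases overall. The mechanisms differ, but each yardstick has shifted in the direction being tested.

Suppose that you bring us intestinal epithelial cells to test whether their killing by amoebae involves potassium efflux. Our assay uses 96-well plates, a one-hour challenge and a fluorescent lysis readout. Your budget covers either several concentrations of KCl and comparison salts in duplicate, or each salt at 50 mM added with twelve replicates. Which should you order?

The second design relies on a concentrated additive being idle. If it isn't, its effect cancels part of the one you want. NaCl and choline chloride correspond to the tag and the neighbours: at 50 mM, each blocks most amoebic killing, for reasons not yet settled. You could pay for a precise result that makes potassium look unremarkable.

Order the concentration series. The transfection problems are addressed by choosing a better reference, but here an untreated well would only reveal that every salt protects. We will run KCl and both controls in twofold steps from about 1.5 to 50 mM, with no-addition wells and potassium sulfate matched for potassium. Judge selectivity from the half-inhibitory concentrations in your report: the two potassium values should agree, and both should lie reliably below those for sodium and choline.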